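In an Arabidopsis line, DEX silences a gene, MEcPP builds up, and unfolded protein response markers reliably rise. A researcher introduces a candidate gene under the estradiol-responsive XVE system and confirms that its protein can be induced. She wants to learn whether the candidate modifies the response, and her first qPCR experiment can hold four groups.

**1. Why is it insufficient to give the new line vehicle, DEX, estradiol or both?**

Overexpression would always coincide with estradiol, which can suppress these markers even without XVE. Silencing and MEcPP can remain unchanged, so a useless candidate could look protective while passing every routine check.

**2. Which groups should she run?**

All four get DEX: (1) parent plus vehicle, (2) parent plus estradiol, (3) new line plus vehicle and (4) new line plus estradiol. She should treat them together after germination, keeping estradiol exposure as low and brief as reliable induction allows. Unstressed baselines can follow, because the DEX response is already known.

**3. How does she isolate the candidate's effect?**

She calculates y = Ct(reference) − Ct(marker) per replicate and averages each group. The log2 effect is (y4 − y3) − (y2 − y1), tested as the genotype × estradiol interaction in a two-way ANOVA and reported with a confidence interval. Equal decreases give no evidence for the candidate. Little is known about how general the suppression is, so she must measure y2 − y1 under her own conditions.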